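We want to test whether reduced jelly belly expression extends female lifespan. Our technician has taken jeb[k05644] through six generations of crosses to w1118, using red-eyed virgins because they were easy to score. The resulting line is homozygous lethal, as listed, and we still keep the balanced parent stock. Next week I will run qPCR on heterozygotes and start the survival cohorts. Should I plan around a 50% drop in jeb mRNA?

No, because those red-eyed flies have probably lost the allele. In jeb[k05644], the intended insertion gives orange eyes, and red comes from a second insertion that separates from it in females. Both are homozygous lethal. Your line may show jeb mRNA roughly a third above normal, for unknown reasons, with no lifespan benefit.

First run PCR with one primer in the transposon and one in flanking jeb DNA. Add a transposon-internal reaction and a genomic control, and test the parent stock and w1118 alongside. An internal band without the junction means you must start again from the parent.

This time, inspect same-age females each generation and give every shade its own line, especially orange. Genotype the founders after they lay. Junction-positive flies can still carry both elements, so continue until their pigmented offspring are uniform, and retest.

Then compare heterozygotes with wild-type sisters, keeping the red line as another control. Plan about six biological replicates for a drop of around a quarter, or 0.4 cycles. Do not assume that orange is correct in other stocks without genotyping them.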